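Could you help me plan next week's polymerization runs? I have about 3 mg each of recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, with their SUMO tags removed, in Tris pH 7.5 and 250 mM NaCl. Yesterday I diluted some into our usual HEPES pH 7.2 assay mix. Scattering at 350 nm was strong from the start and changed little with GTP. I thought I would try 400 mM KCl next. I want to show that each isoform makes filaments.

Strong scattering before GTP arises when large particles are already present, and both of these moss proteins aggregate near neutrality. Extra KCl precipitates them too, while sodium inhibits their activity. I would skip the salt increase and make a fresh batch.

1. Lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, titrated with KOH. Add 0.5 mM GDP for SUMO cleavage.
2. Dialyse a little of each isoform at pH 9.5 with 150 mM KCl and at pH 10.5 with 50 mM KCl. Their preferences are unsettled, so spin the samples and choose whichever leaves more dissolved.
3. Most importantly, run the reactions in **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Use 7.5 µM protein at 25 °C and start with 5 mM GTP.
4. Examine negatively stained samples after 5–10 minutes, alongside controls lacking GTP.

You should see a lag followed by rising scattering, with filaments only where you supplied GTP. The rates may differ from those inside chloroplasts.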